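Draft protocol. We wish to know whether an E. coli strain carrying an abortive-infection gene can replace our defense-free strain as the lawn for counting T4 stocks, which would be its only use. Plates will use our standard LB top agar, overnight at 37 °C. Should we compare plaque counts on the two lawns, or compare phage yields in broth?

Comments. A plaque is an endpoint that can survive a large loss of underlying activity. Smooth muscle similarly keeps its maximal calcium response when upstream signalling is partly blocked, probably because little signal is needed. Plating can thus understate defense, and calling this gene inactive would require liquid measurements.

That error, however, arises when counts stand in for multiplication. Your strain will only be used for counting. If it gives the full number of readable plaques, a hidden drop in yield cannot change your decision, so compare the lawns.

1. Plate identical T4 dilutions on both strains under your standard conditions.
2. Repeat with three independent cultures.
3. Accept the replacement if its plaques are easily counted and the titers agree.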